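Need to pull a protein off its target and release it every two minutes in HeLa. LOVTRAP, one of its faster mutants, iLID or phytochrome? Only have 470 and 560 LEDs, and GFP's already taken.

I'd use LOVTRAP with a faster mutant, starting with V416T. It resets in seconds, whereas wild type has a half-time of roughly 20 to 30 seconds and would leave recapture incomplete in a one-minute dark phase. I427T is faster still, but needs more light to hold the protein free. In some LOV2 fusions, though not all, recovery mutations make the dark state leaky or give less speed-up than expected, so check dark sequestration and recapture time beside wild type.

Anchor the LOV domain on mitochondria with a TOM20 fragment, and fuse Zdk1 and mCherry to your protein so you can follow it at 560 nm without triggering the switch. It will be sequestered in darkness and released by blue light. Aim for a severalfold excess of anchor, starting at about 4:1 plasmid, and choose cells with modest cargo expression. Try 470 nm pulses of 200 ms every second for one minute, then a minute of darkness, and lower the intensity as far as full release allows.

Choose iLID with SspB micro if the protein should stay on its target at rest and be removed by light, though it also resets over tens of seconds. Phytochrome is out because it needs red and far-red light, plus added chromophore.

Every GFP exposure will activate either LOV system, so take those images during the blue phase. Also check by FRAP that your protein leaves its target within seconds, because a trap only catches molecules that have already let go.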